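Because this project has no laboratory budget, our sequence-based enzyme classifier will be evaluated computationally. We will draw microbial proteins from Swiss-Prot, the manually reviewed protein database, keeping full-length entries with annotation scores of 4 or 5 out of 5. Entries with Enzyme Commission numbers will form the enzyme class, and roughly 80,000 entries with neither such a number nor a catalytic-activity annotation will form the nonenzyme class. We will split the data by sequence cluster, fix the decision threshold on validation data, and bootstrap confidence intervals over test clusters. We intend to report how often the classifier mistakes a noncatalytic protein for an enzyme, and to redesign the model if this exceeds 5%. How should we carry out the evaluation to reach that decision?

With 80,000 nonenzymes, sampling error should be small. If a tenth go into the test set and behave like 2,000 independent clusters, a 5% error rate has a 95% interval of about one percentage point either way, which your bootstrap will capture. Leakage from close relatives and tuning on test data could both flatter the model, but your cluster split and validation threshold deal with those.

The labels are harder to trust, because a missing Enzyme Commission number does not establish that a protein is noncatalytic. The annotation score measures how much is recorded about an entry, and a protein can score 5 through its interactions, location and structure while its catalysis remains unknown or appears only in free text. Some nucleases, peptidases, transposases and ATPases can therefore land in your nonenzyme class.

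Suppose that 3% of that class are really enzymes, that your classifier detects 90% of them, and that its true false-positive rate is 3%. You would measure 2.7% plus 2.9%, or 5.6%, and redesign an acceptable model for giving correct answers. I do not know the actual contamination, but even 1% adds nearly a point, comparable to your whole sampling margin. Bootstrapping cannot remove that bias, since every resample inherits the same labels.

Fortunately, checking needs only reading time. A 6% apparent rate among 8,000 test proteins means 480 flagged entries, many in the same families. Hidden enzymes among the unflagged entries matter far less, as they only slightly alter the denominator.

Keep your design, but I think mislabelling is a serious enough risk to warrant two precautions. Before splitting, remove negatives whose Gene Ontology terms, keywords or function text indicate catalysis. After testing, review the flagged negatives, mixed with random unflagged ones and with predictions hidden, classing each as catalytic, noncatalytic or unresolved. Exclude confirmed enzymes, report the rate with unresolved cases counted both ways, and redesign only if it exceeds 5% under both, treating a split result as undecided.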